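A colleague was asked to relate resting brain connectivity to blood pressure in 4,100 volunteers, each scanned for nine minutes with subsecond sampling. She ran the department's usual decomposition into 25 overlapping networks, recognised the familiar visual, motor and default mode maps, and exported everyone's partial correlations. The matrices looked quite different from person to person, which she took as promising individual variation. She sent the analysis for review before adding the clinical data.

A broad brain network contains several temporally distinct signals, and one time course usually captures half its variance at best. Some of her variation may therefore be spurious edges caused by merging them. Larger fits keep those networks, add overlapping subcomponents, and generally give sparser, much more consistent connectivity. She should revise the analysis as follows.

1. Run stochastic PROFUMO at 25, 100 and 150 modes on everyone. Omit subject-level SVD reduction, and smooth cortex and subcortex uniformly to about 5 mm FWHM.
2. Correlate individual maps with group maps. Suspect noise below 0.1 and reversion to the prior above 0.99.
3. Count modes that are neither empty nor artefactual, at both levels. Everything else depends on this, because classic PROFUMO can retain just 40 or so, and replacing it may be insufficient.
4. Pair maps one to one across fits. Label matches to the coarse fit primary and the remainder secondary. Keep both sets and their connecting edges.
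5. Estimate Tikhonov-regularised partial correlations, starting at 0.01. Transform with z = atanh(r), and correlate upper triangles between volunteers.
6. Look for merging by weighting each person's data by a coarse map, reducing to five components through subject and then group PCA, and applying temporal ICA to the concatenated time courses. Find each subcomponent's best-correlated mode. Matches in the larger fit support merging, although that fit offers more candidates.
7. Repeat after regressing out the other coarse time courses. A swing toward the coarse fit suggests that secondary modes carry activity shared between networks.
8. Select the dimensionality by cross-validated prediction of a trait unused in the blood pressure analysis. The most consistent fit need not win.

How much agreement comes from shrinkage toward the group remains unsettled. She should recompute edges from time courses regressed without that prior, and verify that split halves still identify each volunteer.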